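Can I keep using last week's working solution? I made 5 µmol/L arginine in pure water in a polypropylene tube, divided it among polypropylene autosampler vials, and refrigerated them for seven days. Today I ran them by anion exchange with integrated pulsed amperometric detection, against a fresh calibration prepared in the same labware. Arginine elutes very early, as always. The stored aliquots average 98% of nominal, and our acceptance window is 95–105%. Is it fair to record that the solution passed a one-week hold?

Yes, record it as a pass.

There is a case in which this result would deserve suspicion. Arginine is barely retained on an anion-exchange column, and unwashed glass vials give a peak at almost the same position. That peak grows in the refrigerator and can amount to a couple of micromoles per liter after a week. At your concentration, it could inflate the reading considerably or conceal a real loss, and you would need stored water blanks to interpret the result.

Your solution and standards were prepared and held in polypropylene, however, so the source of that peak is absent. Polypropylene may give a slight negative signal there, but it is stable and your standards share it. Calibrating today also took care of the electrode's drift over the week.

The ordinary calculation therefore applies: recovery equals 100 times the measured concentration divided by the nominal concentration. Your 98% lies inside the window and needs no correction. Note the container, temperature, and seven-day limit in your record, and make a new solution for later runs.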